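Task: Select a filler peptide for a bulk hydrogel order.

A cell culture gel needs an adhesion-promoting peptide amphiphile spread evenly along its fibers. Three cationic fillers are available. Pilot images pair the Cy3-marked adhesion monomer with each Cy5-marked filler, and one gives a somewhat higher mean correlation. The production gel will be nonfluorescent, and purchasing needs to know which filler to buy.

Hold the order until the lead is confirmed without fluorophores. The apparent winner may owe its position to the labels, because the same dye can disturb different fillers differently, even at low loading. How much this affects any given peptide family is uncertain.

First, repeat the pilot with Cy5 on the adhesion monomer and Cy3 on the fillers. Compare per-fiber distributions and means without pooling. If the winner changes, or scores shift by roughly its lead, the images cannot justify the purchase.

Second, titrate unlabeled blends to their circular dichroism plateau, holding total concentration constant. Subtract the composition-weighted pure signals. A remainder beyond replicate error suggests mixing, while no remainder tells you little if the pure signals are alike.

Third, dilute unlabeled equimolar blends and pure controls 100-fold into D2O, checking that fibers survive. Follow each monomer's fully deuterated fraction from minutes to days, which requires distinguishable masses. Converging curves indicate mixing, whereas segregated partners stay distinct even if both slow.

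Buy the filler favored by both unlabeled measurements. If they conflict, treat the choice as unresolved.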